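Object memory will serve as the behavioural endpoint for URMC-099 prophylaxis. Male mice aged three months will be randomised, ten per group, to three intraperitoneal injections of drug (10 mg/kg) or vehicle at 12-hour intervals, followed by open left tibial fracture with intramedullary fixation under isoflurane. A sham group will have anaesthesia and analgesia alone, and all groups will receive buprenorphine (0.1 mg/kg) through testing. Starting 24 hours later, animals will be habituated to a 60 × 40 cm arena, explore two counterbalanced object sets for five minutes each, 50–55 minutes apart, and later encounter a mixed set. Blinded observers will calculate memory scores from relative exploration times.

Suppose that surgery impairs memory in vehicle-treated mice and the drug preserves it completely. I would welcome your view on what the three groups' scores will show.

Testing begins only a day after tibial fracture, so lameness or pain could affect exploration. To lower these scores, however, it would have to change which object a mouse prefers, or suppress exploration so severely that the objects were barely learned. The scores use relative times, so a mouse dividing 20 seconds as 14 and 6 scores the same as one dividing 40 seconds as 28 and 12. Mice with a pinned tibia and analgesia can readily cross an arena this size within five minutes, and counterbalancing prevents an intrinsically attractive object from favouring one group. Buprenorphine is common to all groups, and the drug and vehicle groups share the same injury. Slower movement may add some scatter, but is unlikely to create or conceal the pattern.

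Under your assumption, sham mice should show clear object discrimination, vehicle-treated fracture mice should score lower, towards chance, and URMC-099-treated fracture mice should score about as well as shams. That separation can reasonably be read as preservation of memory.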